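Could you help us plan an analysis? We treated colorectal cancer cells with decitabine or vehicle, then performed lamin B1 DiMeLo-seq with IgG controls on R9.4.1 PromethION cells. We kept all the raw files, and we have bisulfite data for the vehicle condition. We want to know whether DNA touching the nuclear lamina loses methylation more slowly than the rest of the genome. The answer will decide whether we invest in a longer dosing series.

A nanopore senses several bases at once, so your adenine label changes the signal from CpGs beside it. Hidden Markov model callers cope with this, whereas Megalodon's all-context model gives up much of its CpG accuracy. Taking both marks from that model could make calling errors at the lamina look like a different drug response. Your most important decision is therefore to use Nanopolish or nanoHiMe for CpGs in every sample.

1. Start from Guppy's ordinary high-accuracy basecalls and map them using minimap2.
2. Connect reads to their signal with `nanopolish index`, and score them with `nanopolish call-methylation`. The score, or LLR, is ln[P(signal | methylated) / P(signal | unmethylated)].
3. Let M be the number of calls scoring ≥ 1.5 and U the number scoring ≤ −1.5. Your methylation level is M/(M + U). Remember that CpGs lying close together are scored as a unit.
4. Find lamina contacts in a separate nanoHiMe pass for 6mA, using windows of about 50 bp. Going smaller costs accuracy, and you won't get single-adenine calls. You could also average Megalodon's adenine probabilities across each window.
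5. Scan cutoffs around a nanoHiMe LLR of 32, which is conservative. Within lamin peaks, look for a high antibody-to-IgG ratio of positive-window fractions without losing too many contacts.
6. Merge on read ID and coordinate, then compare the drug-induced loss between contacting and other DNA.

Before committing to more dosing, check the vehicle sample against bisulfite, keeping lamina domains apart from the rest. Look at the average signed difference as well as the correlation, since errors could run either way. Shallow coverage will itself lower the correlation.

The evidence here is modest and covers just one Megalodon model. If you would rather use something else, such as Remora, first test whether Hia5 treatment impairs its ability to distinguish M.SssI-treated from unmethylated amplified DNA.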